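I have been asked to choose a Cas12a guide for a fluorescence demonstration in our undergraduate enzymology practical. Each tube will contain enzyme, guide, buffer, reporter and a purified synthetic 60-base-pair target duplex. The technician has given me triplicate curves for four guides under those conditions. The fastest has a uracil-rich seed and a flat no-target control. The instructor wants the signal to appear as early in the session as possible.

That seed would concern me if the enzyme had to search through abundant unrelated DNA. There, sites with a PAM and a matching seed delay guides unequally, even when such sites are equally common. Uracil-rich seeds tend to suffer most, and purine-rich, low-GC seeds least. Here, however, the target is the only double-stranded DNA in the tube, so there is no background to hold the enzyme up. The technician's curves already represent what the students will run. I will order the fastest guide and use it as planned.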